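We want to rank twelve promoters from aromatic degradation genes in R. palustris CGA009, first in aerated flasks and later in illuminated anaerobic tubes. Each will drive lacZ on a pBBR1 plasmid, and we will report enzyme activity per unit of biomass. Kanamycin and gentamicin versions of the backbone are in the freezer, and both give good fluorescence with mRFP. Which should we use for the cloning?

Use gentamicin at 300 µg/mL, and verify one real lacZ construct before building the rest. The reasoning follows from how the signal arises.

1. Let f be the fraction of cells carrying plasmid, n their plasmids per chromosome, and p the output per plasmid. Activity per biomass is roughly proportional to f × n × p. It ranks promoters only if f × n is comparable between cultures.

2. Growth in antibiotic guarantees that f is near one only if plasmid-free cells promptly stop multiplying. Wild type models those cells. Time its arrest with each drug under assay conditions, then plate without drug and wait ten days. Expect kanamycin to take at least twice as long, and to leave survivors phototrophically. That this causes poor maintenance remains unproven.

3. Maintenance also depends on the plasmid itself. The markers are equivalent for pBBR1-mRFP, yet kanamycin can leave most cells apparently empty with lacZ or an RSF1010 origin. Your fluorescence therefore cannot settle the choice.

4. Total DNA includes the chromosomes of empty cells, so qPCR estimates f × n. Sample at mid-exponential phase, use standard curves with 90–110% efficiency, and calculate copy number = marker copies / dxs copies. A result below one indicates poor maintenance. Change the marker before raising the dose, which slows growth, or integrate into the native plasmid.

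5. An average cannot separate f from n. Compare independent transformants and revived stocks, and count dark cells by flow cytometry whenever the reporter is fluorescent.

6. The term p includes transcription running in from the marker, which can inflate it severalfold. Reverse the cassette or insert an rrnC terminator.

7. Every term can change with growth mode, so repeat the checks in the illuminated tubes. Keep the enzyme assay, since common fluorescent proteins need oxygen. Gentamicin's maintenance advantage there is only inferred, and your own copy numbers should decide.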